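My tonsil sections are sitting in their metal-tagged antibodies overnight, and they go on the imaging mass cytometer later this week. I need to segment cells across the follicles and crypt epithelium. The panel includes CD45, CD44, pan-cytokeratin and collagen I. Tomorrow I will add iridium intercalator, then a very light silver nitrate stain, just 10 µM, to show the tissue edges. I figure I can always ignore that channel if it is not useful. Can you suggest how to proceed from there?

Please stop short of the silver, because ignoring its channel will not undo it. Even 10 µM can create flakes containing silver and iridium together, leaving spots in your DNA image that could be segmented as nuclei. After the intercalator, just wash, dip in water and dry. Get the edges from whichever of your four markers stain well. Stretch each channel from zero at its 0.5th percentile to one at its 99.5th, clip anything beyond, and average them. Use the result alongside iridium to find your cells.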